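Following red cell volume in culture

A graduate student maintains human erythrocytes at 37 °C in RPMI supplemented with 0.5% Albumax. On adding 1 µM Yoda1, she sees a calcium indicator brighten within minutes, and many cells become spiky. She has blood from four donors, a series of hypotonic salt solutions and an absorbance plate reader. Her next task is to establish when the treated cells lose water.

Osmotic fragility data arise because red cells swell and burst in dilute saline, releasing hemoglobin. A dehydrated cell can take up more water before bursting, so its lysis curve lies at lower tonicity. After PIEZO1 opens, incoming calcium activates the Gardos potassium channel, and water leaves as potassium loss outstrips sodium gain.

How soon this happens depends on the surrounding solution. With 1 µM Yoda1, half an hour suffices in saline containing 2 mM calcium, but detection takes about 6 hours in RPMI/Albumax. An experiment ending within 3 hours will probably yield superimposed curves. The calcium signal and spiky shapes are misleading clocks, and the cells round up again before water loss is measurable. The procedure is therefore as follows.

1. Divide each donor's culture between Yoda1 and vehicle. Sample both at 0.5, 3, 6 and 24 hours, treating the last two times as essential.
2. Prepare another pair in 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES, pH 7.4. Read this positive control after 30 minutes at the same dose.
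3. Add 10 µL of each suspension to 250 µL of each hypotonic solution. Wait 5 minutes, centrifuge, and measure supernatant absorbance at 415 nm.
4. Fit four-parameter sigmoids to obtain the half-lysis tonicity, C50. Dehydration makes ΔC50 = C50(treated) − C50(vehicle) negative.
5. Compare the early results. A shift confined to saline shows an active drug and a medium-dependent delay. No shift anywhere calls for checking the drug and assay.
6. Verify late shifts by measuring pellet water, (wet mass − dry mass)/dry mass, corrected for trapped medium. Potassium lost should also exceed sodium gained.

The six-hour figure has limited support, and RPMI's low calcium is only its probable explanation. Smaller changes may occur sooner, and fresh cells may differ from those precultured for a day. Once a pilot brackets the onset, add samples within that interval.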